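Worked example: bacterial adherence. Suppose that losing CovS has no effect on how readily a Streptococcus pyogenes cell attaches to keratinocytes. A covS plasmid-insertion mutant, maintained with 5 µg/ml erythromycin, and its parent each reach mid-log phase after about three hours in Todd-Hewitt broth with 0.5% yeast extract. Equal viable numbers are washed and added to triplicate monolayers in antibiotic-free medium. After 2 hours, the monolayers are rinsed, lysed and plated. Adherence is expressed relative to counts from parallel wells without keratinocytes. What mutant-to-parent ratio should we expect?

I need to work out whether anything besides attachment could change the recovered counts differently for the two strains. Losing CovS can alter capsule and surface proteins, but any net effect of those on attachment is excluded by the premise.

My first concern is that the mutant might grow poorly, through the insertion or the erythromycin, and so yield fewer colonies. To produce a twofold apparent defect, it would have to fall a whole doubling behind in two hours, and that lag would have to escape the normalisation. Yet both strains reach mid-log in about three hours, equal viable numbers go in, and the antibiotic is washed away. Each strain is also divided by its own count from parallel wells, which largely cancels differences in growth in the assay medium. I can't see a large error surviving all that.

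That denominator wouldn't correct for something that happens only with keratinocytes present. A covS mutant can make more streptolysin O, for instance, and damaged cells could rinse away with their attached bacteria. However, a twofold error would require losing about half the bacteria-bearing cells in the mutant wells alone. That seems unlikely in two hours at an ordinary adherence inoculum, and it would be apparent on looking at the rinsed monolayers.

I also wonder about the plasmid excising once selection is removed. Two hours allows only a few generations, so revertants should remain a tiny minority, and under the premise they would attach equally well anyway.

I therefore expect a mutant-to-parent ratio of about 1, within ordinary plating scatter. A substantial, reproducible shortfall would not be well explained by poor growth of the mutant in this design.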